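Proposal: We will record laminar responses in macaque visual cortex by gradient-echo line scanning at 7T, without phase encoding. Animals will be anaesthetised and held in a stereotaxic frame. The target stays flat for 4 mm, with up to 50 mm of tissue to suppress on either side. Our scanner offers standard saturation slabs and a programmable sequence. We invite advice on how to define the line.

Review: Motion is the customary objection, but anaesthesia and the frame largely answer it. My concern is that a wide region must be silenced right beside a tiny one. For a given pulse shape, the thicker the selected region, the more gradual its border. Slabs covering 50 mm would probably spare curved cortex beyond your target, which the readout would add in, blurring real differences between layers.

In humans, standard slabs can leave a line far wider than their gap. Some set-ups give 7–9 mm at +4 mm, while others need overlap, so measure yours. Take phase-encoded images at functional timing, with an unsaturated reference. Start at +5 mm and step down, overlapping only while enough centre signal survives. I suspect that reaching 4 mm will cost too much of it. If so, program two thin, sharp inner bands and two thick outer ones, which reach about 4 mm in humans, and measure again.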